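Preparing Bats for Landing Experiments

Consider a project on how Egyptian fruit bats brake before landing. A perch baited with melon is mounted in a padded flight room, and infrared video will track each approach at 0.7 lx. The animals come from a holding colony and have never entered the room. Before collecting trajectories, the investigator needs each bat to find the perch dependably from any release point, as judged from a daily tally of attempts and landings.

Train in two stages. First, illuminate the room to about 28 lx and continue until each animal achieves 80% success on two consecutive days. Second, reduce the light to 0.7 lx, preserve the layout, and retrain to the same criterion before filming.

Using test lighting throughout seems natural for a nocturnal echolocator, but few or no beginners may qualify within about 100 trials each. Learning a location can demand more than returning to it. The likely, though unproven, explanation is that these bats map the room visually and navigate partly from memory after dimming.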